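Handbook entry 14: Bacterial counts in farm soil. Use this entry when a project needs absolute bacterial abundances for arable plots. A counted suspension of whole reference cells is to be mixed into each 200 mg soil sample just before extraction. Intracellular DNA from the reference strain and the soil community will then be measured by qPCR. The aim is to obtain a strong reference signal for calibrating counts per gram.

Counts come only from DNA that extraction recovers, and freshly added cells yield less on average when soil is bead-beaten whole.

1. Wash with PBS-EDTA, then trypsin followed by inhibitor, to release cells.
2. Spin at 500×g after each wash to settle solids.
3. Pellet the pooled supernatants at 10,000×g to collect cells.
4. Lyse pellet and solids together, because returning soil improves recovery.
5. Compare native 16S against washed soil lysed whole, in triplicate, because labs report differing results and native cells may not benefit.
6. Calibrate with whichever procedure yields more.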